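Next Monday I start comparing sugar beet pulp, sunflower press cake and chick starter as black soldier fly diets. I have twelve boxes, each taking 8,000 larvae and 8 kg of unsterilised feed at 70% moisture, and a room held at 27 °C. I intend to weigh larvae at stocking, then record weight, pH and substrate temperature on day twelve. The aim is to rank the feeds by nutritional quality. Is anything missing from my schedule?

The main addition is a core temperature for all twelve boxes, at least daily from Monday. These feeds may warm themselves at different stages. An early heater can lead by over 20 °C, then cool just as another warms, so agreement on day twelve would not establish equal rearing conditions.

On each round, also measure pH, probe the edges, note where the larvae cluster and weigh a sample. Express growth as 100 × ln(later weight / earlier weight) / days elapsed, which gives percent per day.

At harvest, count survivors and overlay the growth, pH and temperature records. Test whether diet interacts with time, treating boxes as the repeatedly measured units. Tally time above several levels, say 35, 40 and 45 °C, because published lethal air temperatures do not define a safe core temperature.

Call your ranking nutritional only if conditions tracked one another. If they did not, it ranks each feed along with its self-generated environment. The weight cost of heating is still uncertain, so follow up with cooled and uncooled boxes of each diet, otherwise identical. A narrower gap among boxes cooled to matching curves would implicate heat.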